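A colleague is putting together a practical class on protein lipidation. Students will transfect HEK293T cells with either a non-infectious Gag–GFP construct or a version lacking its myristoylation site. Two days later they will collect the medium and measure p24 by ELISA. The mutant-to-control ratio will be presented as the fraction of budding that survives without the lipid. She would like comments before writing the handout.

Compare the ELISA with a blot of pelleted Gag before the class relies on it. The kit detects free antigen along with particles. In one engineered THP-1 line, blocking myristoylation with PCLX-001 roughly triples supernatant p24 while particle release becomes undetectable. That does not establish what a mutant will do in HEK293T cells, so neither a rise nor a trustworthy ratio should be assumed.

Clear mutant and control media at 3,000 g for 10 minutes and divide each. Assay one portion by ELISA. Centrifuge the other through 20% sucrose (SW 55 Ti, 35,000 rpm, 1 hour, 4°C), resuspend in 100 µl and blot 30 µl, keeping bands in the linear range. Include mutant medium spiked with 4 ml of control supernatant. If the control or spiked lane is blank, repair the procedure and repeat.

If both readouts change in proportion, the class can use ELISA for these constructs and this harvest time. Any disagreement in fold change, even when both fall, leaves the cause open but settles the choice: have the students report pelleted Gag.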